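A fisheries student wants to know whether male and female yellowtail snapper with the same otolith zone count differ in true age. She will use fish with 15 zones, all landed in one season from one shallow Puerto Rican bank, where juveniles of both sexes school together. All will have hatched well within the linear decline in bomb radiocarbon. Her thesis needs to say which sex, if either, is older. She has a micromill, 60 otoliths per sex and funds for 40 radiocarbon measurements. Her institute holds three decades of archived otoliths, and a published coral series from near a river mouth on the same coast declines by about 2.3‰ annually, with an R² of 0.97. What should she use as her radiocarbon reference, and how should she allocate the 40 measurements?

The coral is the first thing that gives me pause. River water can shift local radiocarbon, and an R² of 0.97 shows only that the series is nearly straight, without showing that it matches the bank. An offset of 7‰ would move every estimated hatch date by about three years. For validating absolute ages, that would argue for spending part of the budget on known-age material from the archive.

But she is asking for a difference between sexes. Both were landed in one season, so the older group hatched earlier, and on a declining curve its otolith cores will contain more radiocarbon. Any shared offset cancels. A wrong slope would change the number of years she infers, but neither the direction nor the statistical test of the difference.

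Could the sexes differ in core radiocarbon for another reason? Separate nursery waters could do it, but the juveniles school together on one shallow bank. Different adult habitats would not alter the core, because otolith carbonate is not reworked. Hatching near the bomb peak would make the direction ambiguous, but these fish are well within the decline. Milling into later growth could bias the comparison if it happened more in one sex, which is inexpensive to guard against.

Her real constraint is precision. Assuming, for illustration, a scatter of 5‰ among fish, 20 per sex gives a standard error on the difference of about 1.6‰, or 0.7 years. She could then reliably detect a gap of about two years. Every archive measurement would weaken that comparison without helping to establish its sign.

I am confident she should use the published coral slope, solely as an approximate conversion to years, and spend all 40 measurements on individual cores from 20 randomly chosen males and 20 randomly chosen females. She should mill the same core region blind to sex and mix the sexes within analytical batches. The sex with higher core radiocarbon is the older, and if the confidence interval includes zero, she should report no detectable difference along with that interval.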